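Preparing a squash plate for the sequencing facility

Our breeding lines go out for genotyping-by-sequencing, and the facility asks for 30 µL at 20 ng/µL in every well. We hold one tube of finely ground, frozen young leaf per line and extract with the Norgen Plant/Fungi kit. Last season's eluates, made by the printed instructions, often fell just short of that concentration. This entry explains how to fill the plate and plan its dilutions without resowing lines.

1. Lyse for ten minutes at about 25°C instead of 65°C. In this CTAB kit, heat can reduce squash DNA recovery, perhaps by releasing contaminants that hinder column binding.
2. Allow dilution room for roughly triple the old yield. Evidence is limited, so confirm the gain on split powders from spare plants first.
3. Read every eluate by fluorometry, because gains vary. Unheated squash extracts are suitable for this sequencing method.
4. Divide 600 ng by each concentration in ng/µL to get the microliters needed, then make up to 30 µL.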